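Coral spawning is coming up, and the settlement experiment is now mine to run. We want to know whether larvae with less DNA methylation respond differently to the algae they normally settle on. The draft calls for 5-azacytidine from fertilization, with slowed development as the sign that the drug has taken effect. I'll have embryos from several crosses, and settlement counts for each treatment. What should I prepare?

I should run a small comparison of inhibitors and measure methylation before committing larvae to settlement assays. Slow development won't tell me that any was removed. Early embryos of *Nematostella*, another cnidarian, are badly harmed by cytidine analogs while keeping most of their methylation, and sick coral larvae might fail to settle regardless of theirs.

GSK-3484862 gives that anemone roughly a sixfold reduction with normal form and survival, at 5 µM over the first 25 hours. I can't assume coral will follow, so I'll try it at several doses beside zebularine, 5-azacytidine and matched solvent.

For each cross, I'll log cleavage, gastrulation, survival and larval anatomy. Replicate samples will go for shallow enzymatic methyl sequencing, spiked with methylated and unmethylated DNA to verify conversion. I want the decrease in percentage points and as a share of control, again in the main run.

No decrease sends me back to compound, dose or timing. A decrease in unhealthy larvae means finding a second method. With a decrease in healthy larvae, I'll run settlement, sized for that decrease.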